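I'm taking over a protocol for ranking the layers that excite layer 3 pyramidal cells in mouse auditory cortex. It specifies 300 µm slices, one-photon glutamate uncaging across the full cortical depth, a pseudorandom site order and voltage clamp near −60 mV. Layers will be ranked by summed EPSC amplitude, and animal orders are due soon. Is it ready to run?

One thing bothers me: the method excites everything in a small volume, including the circuit's own brakes. Brakes that engage before the intended cells respond will shrink the signal, and unevenly distributed brakes can reorder a ranking.

In somatosensory cortex, uncaging maps read low by different amounts in different layers, probably because parvalbumin (PV) interneurons spike early and stop excitatory cells from firing. Auditory cortex has PV cells too, so I suspect the same, although I can't borrow the sizes. I might rank a well-connected layer low simply because it is strongly inhibited.

So it needs a pilot with PV cells briefly switched off. GABA-A antagonists won't do, because they provoke epileptiform activity. I'll order PV-Cre mice, inject Cre-dependent halorhodopsin virus and wait 2–4 weeks. Expression spreads only 0.5–1 mm, so I must verify coverage. Then I'll map each cell with and without 593 nm light, starting 7 ms before each flash and ending 60 ms after it. Once I've confirmed that this stops PV spikes, any hidden input should appear as larger responses. If it does, I'll rank layers from the silenced maps.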